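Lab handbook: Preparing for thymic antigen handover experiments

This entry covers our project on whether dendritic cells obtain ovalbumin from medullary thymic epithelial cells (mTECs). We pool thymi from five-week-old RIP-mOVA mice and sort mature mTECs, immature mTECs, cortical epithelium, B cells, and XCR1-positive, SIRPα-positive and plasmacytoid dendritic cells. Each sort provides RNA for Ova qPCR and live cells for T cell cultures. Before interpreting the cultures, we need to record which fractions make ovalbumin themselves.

The customary check is qPCR on random-primed or oligo-dT cDNA, which can overstate expression because it does not distinguish sense from antisense RNA. Expect Ova in multiple RIP-mOVA antigen-presenting subsets, including dendritic cells. RIP-OVAhi shares the promoter but gives signal only in mature mTECs. Neither the promoter nor chimeras tracing tolerance to stroma tell you where the RNA is.

1. Survey every fraction beside its nontransgenic counterpart, because no transgenic subset is a safe negative.
2. Calculate 2^(−ΔΔCt) for Ova and Epcam, normalizing to a reference gene and calibrating to mature mTECs. Ova far above Epcam argues against epithelial carryover.
3. Run separate reverse transcriptions on reserved RNA, one with only the reverse primer to copy sense RNA and one with only the forward primer to copy antisense RNA. This is the decisive step, because only sense RNA encodes ovalbumin. DNase, pure sorts and clean no-RT wells cannot exclude antisense RNA.
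4. Include a reaction with enzyme but no primer, since RNA can self-prime. Change to tagged primers if this background is substantial.
5. Estimate sense copies (S) and antisense copies (A) above background from standard curves. Record both S and S/(S+A), because a small sense fraction can still represent real message.
6. Perform in situ hybridization for sense Ova with cell markers, which checks location independently of sorting. Labelling is reportedly confined to sparse medullary cells.
7. Score transfer only when a fraction lacking sense RNA stimulates specific T cells without added peptide. A positive fraction of unresolved strand could have made or acquired its antigen.

The antisense explanation is plausible but unconfirmed, and true dendritic cell expression remains possible. Validate the protocol on transcripts of known orientation before relying on it. If results stay ambiguous, RIP-OVAhi offers a cleaner test once you verify its restriction, although its antigen is secreted instead of membrane-bound.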